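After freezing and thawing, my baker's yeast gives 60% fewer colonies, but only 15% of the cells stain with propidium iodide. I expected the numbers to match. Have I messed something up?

Probably not, as that gap is common after freezing and thawing. PI reports cells whose membranes are leaky at the moment of staining, whereas a colony requires a cell to recover and divide many times. Cells can reseal or keep an intact membrane yet be too damaged to grow, so colony loss usually exceeds PI staining.

Three other things can widen the gap. Injured survivors grow slowly, so keep the plates at 30 degrees and recount on days four and five, using YPD because minimal or selective medium is harder on them. Clumping makes several cells score as one colony, so check under the microscope and vortex or briefly sonicate before diluting. Finally, cells that disintegrate or are lost in washes drop out of the PI count, which you can catch by comparing haemocytometer counts before and after freezing.

Next time, split one culture into unfrozen, frozen and heat-killed portions, using 70 degrees for 10 to 15 minutes for the last. Stain with about 5 micrograms per mL PI for 10 to 15 minutes in the dark. The heated cells should be nearly all positive, and if they aren't, fix the staining or threshold first. Stain and plate at the same fixed time after thawing, and aim for 100 to 200 colonies per plate in triplicate.

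For a direct check, spread thawed cells on YPD and inspect the agar under a microscope after overnight growth. Survivors will have formed microcolonies, while the rest remain single or stall after a division or two.

If the controls behave, report both results as separate measures: 40% colony-forming survival and 85% PI exclusion.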